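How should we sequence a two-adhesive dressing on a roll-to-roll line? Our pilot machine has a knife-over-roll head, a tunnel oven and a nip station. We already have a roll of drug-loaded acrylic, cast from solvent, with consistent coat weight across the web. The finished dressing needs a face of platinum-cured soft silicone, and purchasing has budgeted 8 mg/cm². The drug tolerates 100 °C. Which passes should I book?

Your 8 mg/cm² allowance stands out. Even 10 mg/cm² is borderline for curing and staying attached on acrylic, so budget for 15–20.

Thickness matters because the silicone should go onto the acrylic web as a liquid and crosslink there. Joining a separately cured web at the nip avoids catalyst inhibition, but gives a weak interface that can split when the dressing comes off.

First, confirm that the roll holds less than 1% residual solvent, and book another drying pass if it does not. Next, feed degassed 1:1 silicone to the knife and coat the acrylic face. Use each mix within roughly half an hour at 25 °C. Set line speed to heated length divided by cure time, starting with 10 minutes at 100 °C. Use the nip to apply low-density polyethylene liner after the oven.

These settings come from one material pair, so run a short length first. Weigh punches to adjust the gap, assay content and release, and peel samples from a test panel. Smearing means you should revisit drying, coat weight and oven time.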